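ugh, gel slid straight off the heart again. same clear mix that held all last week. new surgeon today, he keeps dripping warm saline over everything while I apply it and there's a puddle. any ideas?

It's almost certainly the saline. Assuming this is a self-assembling peptide gel, salt sets its outside before it touches tissue, so it lands as a slippery blob on a film of liquid. The puddle also dilutes it and floats it off. With the same mix holding all last week, I'd leave the recipe alone.

He's probably trying to keep the heart from drying, so agree on a short dry window before the next chest is open:

1. Stop the drip and wick the puddle away with gauze or gentle suction. Damp gauze on the wound edges will protect them meanwhile.
2. Remove any gel that slid off, because it won't stick again once set. Check that the pericardium is clear of the target and any bleeding has stopped.
3. Blot the epicardium with a sterile swab just before applying, until it looks matte.
4. Apply fresh mix from a dry tip held right at the surface. Spread it thinly, with the target facing upward as far as possible, since a tall blob slides more easily.
5. Leave it untouched for two to three minutes, or whatever worked last week.
6. If it needs wetting, add a few drops beside the gel rather than onto it. Check that it stays put through several breaths, then close without dragging swabs or lung across it.

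If it still slides on a blotted heart, put a drop of that mix into saline in a dish. If it forms a coherent gel as usual, look at technique again, especially oozing blood or the angle of the heart. If it disperses, or was already lumpy in the tube, make it fresh from a new aliquot and check the dilution and salt carryover. Applying the same dose as two thin layers is a reasonable fallback.

Note which animals had gel slip or a second application, as their dose is uncertain if it carried cells or drug. Saying "dry field" aloud before you mix gives him an easy cue.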